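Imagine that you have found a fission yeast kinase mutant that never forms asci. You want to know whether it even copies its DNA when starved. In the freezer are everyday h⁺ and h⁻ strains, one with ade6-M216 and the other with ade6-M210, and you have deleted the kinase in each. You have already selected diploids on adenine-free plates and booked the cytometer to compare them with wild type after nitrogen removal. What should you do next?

Rebuild your diploids from parents that cannot switch mating type, and select for both mat1 alleles. That means one prototrophic mat1-P H1Δ17 parent and one prototrophic mat1-M H1Δ17 parent. The deletion in the H1 homology box stops switching. Put natMX beside one allele and hphMX beside the other, and knock out your kinase in both strains with a third marker.

Why go to that trouble? Growth without adenine selects for diploidy, but it leaves mat1 free to change. Your present cultures will contain cells expressing just one mating type. They cannot begin meiosis, and you would blame the kinase. Other cells will mate, and you might count their extra DNA as replication.

Here is the bench work. Cross the new parents on malt extract agar today. Tomorrow, streak onto yeast extract agar containing both drugs. Take young double-resistant colonies, because these cells can start meiosis on an overgrown plate. Seed them at OD600 0.025 in minimal sporulation liquid that has nitrogen and no amino acids. Let them reach 0.3–0.5 overnight, wash three times in nitrogen-free medium, and starve them at 0.5.

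Now, switching is only the inferred culprit, since we have also changed the selection. So verify your population. Build in two fluorescent colors, one driven by the P-specific map3 promoter and one by the M-specific mam1 promoter. After starvation, most cells should show both and fall along the diagonal. Your wild type should make spores within 24 hours without mating, though you should not expect tight synchrony.

At the cytometer, discard clumps, which should leave about 70–95% of cells. Run mei3Δ to show you 2C arrest and mei4Δ to show you replication without spores. Use the microscope too, because a 4C cell may be preparing to septate. And if you cannot replace the old diploids, add the reporters and analyze only small starved cells expressing both.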